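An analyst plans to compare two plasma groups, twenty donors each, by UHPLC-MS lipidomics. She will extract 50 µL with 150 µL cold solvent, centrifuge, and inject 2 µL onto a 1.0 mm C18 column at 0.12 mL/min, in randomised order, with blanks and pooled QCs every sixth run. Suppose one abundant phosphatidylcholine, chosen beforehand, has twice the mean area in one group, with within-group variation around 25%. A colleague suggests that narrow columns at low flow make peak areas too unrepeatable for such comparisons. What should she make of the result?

She should accept the result as good evidence that this phosphatidylcholine is more abundant in one group, by about twofold. The column format gives her no reason to discount it.

For poor repeatability to matter, it would have to either create enough scatter to rival the difference or affect one group systematically. The scatter is already known: the 25% within-group variation includes extraction, injection and detection error as well as differences among donors. With twenty donors per group, the standard error of the log ratio is roughly 0.25 × √(2/20), or 0.08. A twofold difference is 0.69 on that scale, nearly nine standard errors, and corresponds to an approximate 95% confidence interval of 1.7 to 2.3-fold. Because the lipid was chosen beforehand, this is also not a chance winner picked from hundreds of features.

A systematic effect is equally hard to sustain. Both groups pass through the same column in randomised order, so drift or erratic injections would fall on both. Such noise tends to hide differences, and it would not consistently double one group's areas. The pooled QCs will show the instrument's repeatability directly, and the blanks will reveal carryover.

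Nor are the conditions extreme. A flow of 0.12 mL/min through a 1.0 mm column gives about the same linear velocity as 0.53 mL/min through a 2.1 mm column, and it is comfortably within the range of UHPLC pumps and electrospray sources. An abundant lipid should give a strong, readily integrated peak, with technical variation of very roughly 5–15%.

She can report the approximately twofold difference with its confidence interval, quoting the QC coefficient of variation alongside it.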